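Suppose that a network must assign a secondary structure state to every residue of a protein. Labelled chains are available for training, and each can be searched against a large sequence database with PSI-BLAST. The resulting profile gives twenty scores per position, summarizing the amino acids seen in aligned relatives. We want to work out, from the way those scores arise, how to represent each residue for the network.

A profile column pools residues from relatives that need not all share the query's local structure. Write its frequencies schematically as q = (1 − w)s + wd, where s describes relatives matching that structure, d describes the rest, and w is their weight. Each score is proportional to log(q/p), with p the background frequency.

Iterating samples s more fully, but reaching distant relatives probably also raises w. Keeping only round 3 therefore risks dilution, worth perhaps a point or two of accuracy. Round 1 stays closest to the query and round 2 adds breadth, so we supply both and let the network weigh them:

input = [20 round-1 log-odds, 20 round-2 log-odds, one-hot encoding].

Obtain these through `-out_ascii_pssm` with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, allowing thousands of hits. As a lesser refinement, leave them raw, because a sigmoid maps both 5 and 9 above 0.99.

This argument is only plausible, and practical results are mixed. Test the stack against single rounds and sigmoid scaling on your own validation chains, over several seeds.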